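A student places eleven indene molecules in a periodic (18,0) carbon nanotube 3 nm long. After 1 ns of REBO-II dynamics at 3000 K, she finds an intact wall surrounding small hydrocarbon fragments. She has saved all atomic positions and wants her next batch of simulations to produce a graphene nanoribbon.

1. What should she change? She should increase the attractive C–H exponent from 1.4344 to about 1.54 Å⁻¹, giving a 3.8 eV bond that frees carbon to fuse.

2. Why not weaken it much further? Too little hydrogen would stay bound to cap the edges, favoring cages and inner tubes.

3. How does she select the final value? She tests 1.50–1.57 at 0.01 intervals, seeking abundant hexagons, flatness and roughly three bound hydrogens per ten guest carbons. Persistent hydrogen-rich fragments call for a higher exponent, and bare curling calls for a lower one.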